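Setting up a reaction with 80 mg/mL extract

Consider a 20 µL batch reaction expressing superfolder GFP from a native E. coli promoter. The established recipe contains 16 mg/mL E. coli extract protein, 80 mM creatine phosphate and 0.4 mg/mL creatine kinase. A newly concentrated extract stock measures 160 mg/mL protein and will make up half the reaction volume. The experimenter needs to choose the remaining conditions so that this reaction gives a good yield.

Double the NTPs to begin with, using 2 mM each of ATP and GTP, 1.33 mM each of CTP and UTP, and about 14 mM added magnesium. The NTP optimum shifts upward as extract is concentrated. Carrying over the ordinary level can cost around four fifths of the yield, a loss that magnesium adjustment alone will not make good.

Pipette NTPs from their own stock, and compare this 2× setting with 1× and 3× at both 16 and 80 mg/mL. The dilute reaction cannot stand in for the concentrated one, since it is inhibited by high NTP levels. Explore up to 6× only while yield continues to grow. Then fine-tune magnesium, taking into account both the extract's own content and the 3.3 mM or so of magnesium-binding nucleotide in each 1×.

Because the extract itself fluoresces, quantify the GFP band on an SDS-PAGE gel of unboiled samples with purified standards alongside. Success means a yield close to that of the established recipe. The settings derive from a single way of preparing extract and should be confirmed on separate days.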